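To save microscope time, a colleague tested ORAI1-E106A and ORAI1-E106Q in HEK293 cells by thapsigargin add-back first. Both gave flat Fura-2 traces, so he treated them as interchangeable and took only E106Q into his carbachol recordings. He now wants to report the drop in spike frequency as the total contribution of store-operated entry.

That drop may understate the contribution. Equally flat add-backs can hide unequal block, probably because influx too faint to detect still replenishes stores. In HEK293 cells, E106Q inhibits oscillations less than E106A, and neither stops them fully, although E106Q largely does so in HSG salivary cells. He should repeat the carbachol recordings in 2 mM Ca2+ with controls, both mutants at matched expression, and ORAI triple knockouts. The gap between controls and knockouts gives the total contribution. If 5 µM Gd3+ ends the mutants' remaining spikes, their block was probably incomplete.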